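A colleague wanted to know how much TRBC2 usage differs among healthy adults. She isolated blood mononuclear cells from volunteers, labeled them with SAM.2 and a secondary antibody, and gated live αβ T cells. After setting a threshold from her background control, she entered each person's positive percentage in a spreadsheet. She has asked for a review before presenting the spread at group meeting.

Counting events above background is the usual approach, but it misses TRBC2+ cells that stain too faintly. Under indirect staining, SAM.2 sometimes loses a third or more of the cells that JX1.1 would detect. Because the loss differs between people, her spread could be technical. Rescaling to single-positive cells would leave a bias too. Experience varies between laboratories, so she needs to check her own reagent.

She should repeat the stain with conjugated JOVI.1 against TRBC1 in the same tube, ensuring that the secondary binds only SAM.2. Live, single CD3+TCRγδ− cells should form two clusters, with the TRBC2+ and TRBC1-negative percentages a few points apart at most. If so, she can report TRBC2+ cells over all αβ T cells. Abundant double negatives call for another clone.

Failing that, she may infer usage from the TRBC1-negative fraction, but only for healthy, resting cells with two clean peaks. Patients need validated dual staining, since tumors can lack both chains and TRBC1 alone can create false dim subsets even without cancer.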